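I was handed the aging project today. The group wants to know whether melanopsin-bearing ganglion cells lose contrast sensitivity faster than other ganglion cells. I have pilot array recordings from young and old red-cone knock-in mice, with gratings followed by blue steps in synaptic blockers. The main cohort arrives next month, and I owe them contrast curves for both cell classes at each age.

My curves depend on the labels. Blockade alone could leave two thirds of candidates among the "others," since weak melanopsin currents probably cannot trigger spikes unaided.

Before drugs, I'll therefore interleave 10 s melanopsin-high and melanopsin-low steps, cone-matched and both rod-saturating. I need extra late or post-step firing for the high spectrum (p < 0.0025) without a matching onset increase. Passing this or blockade earns a putative label, because they catch mostly different cells.

Other labs' findings are mixed, so I'll check both tests in melanopsin knockouts first.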